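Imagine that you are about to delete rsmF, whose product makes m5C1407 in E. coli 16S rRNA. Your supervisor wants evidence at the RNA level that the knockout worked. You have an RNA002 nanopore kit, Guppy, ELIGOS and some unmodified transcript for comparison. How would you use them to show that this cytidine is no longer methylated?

Ask first whether you can see C1407 in the parent. With these tools, one wild-type strain, and possibly others, gives no call at any rRNA m5C site. A failed knockout would look just like a successful one. Labs disagree here, so try it yourself.

Treat the parent identically, cut each replicate to the knockout's depth, never below 20 reads, and test each against the transcript. Only consistent calls, with no neighbour within 10 nucleotides responsible, make the knockout's silence a candidate loss worth confirming. If your parent is silent too, verify by another method.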